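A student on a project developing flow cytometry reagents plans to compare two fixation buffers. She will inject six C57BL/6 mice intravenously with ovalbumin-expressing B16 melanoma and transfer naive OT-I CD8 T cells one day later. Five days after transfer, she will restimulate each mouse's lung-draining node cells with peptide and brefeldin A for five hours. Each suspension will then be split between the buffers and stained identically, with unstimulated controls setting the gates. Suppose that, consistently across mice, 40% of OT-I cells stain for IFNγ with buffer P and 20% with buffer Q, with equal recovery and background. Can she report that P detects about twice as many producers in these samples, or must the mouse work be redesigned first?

It helps to begin with what differs between the two tubes being compared. Mice will vary in tumour burden, in how much antigen reaches the node and in how well their OT-I cells are primed. Any of these could change the number of cells making IFNγ. However, each suspension is divided only after restimulation, so both buffers receive cells with the same history. Differences between animals cannot create a consistent gap within these pairs.

Next, imagine that Q loses responding cells, or that P loses quiet ones. The percentage would then change without any improvement in detection. Equal recovery makes that a poor explanation, because a twofold shift would require substantial losses that happened to balance exactly between the buffers.

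Another possibility is that P makes cells sticky or autofluorescent, pushing nonproducers over the gate. This is what the unstimulated controls are there to check, and their backgrounds are equal. Q might instead damage the epitope recognised by the antibody, or retain less cytokine, leaving weak producers below the threshold. That would explain the result without undermining it, since missing those cells is exactly what poorer detection means.

Finally, consider whether the model needs to reflect a natural antitumour response. Transferred transgenic cells and five hours with peptide reveal what cells can make when prompted, which may differ from what they were doing in the mouse. Her claim does not depend on that distinction. The mice simply supply a mixture of responding cells, and neither reading is near zero or saturation, where a buffer difference could be hidden.

Yes, she can report that P detects about twice as many IFNγ-producing OT-I cells as Q in these samples, showing the six paired results. The split design supports that statement with high confidence, and the mouse work needs no redesign.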